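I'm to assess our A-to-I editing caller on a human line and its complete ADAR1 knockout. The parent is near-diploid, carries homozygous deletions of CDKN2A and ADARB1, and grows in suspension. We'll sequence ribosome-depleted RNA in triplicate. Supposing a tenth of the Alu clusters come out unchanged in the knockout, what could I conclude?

I'd be removing one enzyme and calling the leftovers noise. That fails whenever something else makes the same product, because real signal stays in the blank. In human cells, ADAR2 can maintain nearly half of clustered Alu editing without ADAR1, mostly in introns. Labs disagree on the extent, so in a line with ADAR2 I'd check against a double knockout.

But ADARB1 is the gene for ADAR2, and our parent has no copy. ADAR3 has no known editing activity. This knockout therefore already lacks both working enzymes.

I could conclude that the unchanged clusters are false calls. I'll recount the same regions in both genotypes, set aside poorly covered ones, and score the caller as planned.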